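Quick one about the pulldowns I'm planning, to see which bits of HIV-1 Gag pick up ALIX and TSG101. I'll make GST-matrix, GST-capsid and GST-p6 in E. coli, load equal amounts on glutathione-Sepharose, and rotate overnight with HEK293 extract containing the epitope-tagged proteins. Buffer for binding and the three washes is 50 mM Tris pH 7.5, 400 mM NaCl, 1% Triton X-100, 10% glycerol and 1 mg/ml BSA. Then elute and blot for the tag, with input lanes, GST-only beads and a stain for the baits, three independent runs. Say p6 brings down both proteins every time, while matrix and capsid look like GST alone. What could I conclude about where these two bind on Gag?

The obvious reading is that ALIX and TSG101 bind p6 and ignore matrix and capsid. The first half is solid: p6 is sufficient to recover both from extract, which fits its PTAP motif for TSG101 and YPXnL motif for ALIX.

The second half runs into your 400 mM NaCl. That is nearly three times physiological salt, and it is present during binding as well as washing, so a weak or largely electrostatic contact might never form. Matrix, with its basic surface, is a plausible place for one. The p6 signal doesn't rule this out, because its motifs rely substantially on hydrophobic contacts that tolerate salt. Three repeats would just miss the same interaction three times.

I'd run all the baits and GST alone at about 150 mM alongside 400 mM, with nuclease treatment to limit RNA bridging. Add nucleocapsid if you want to cover Gag more fully, since it can also engage ALIX. As planned, you can conclude that p6 binds both proteins, but not that it is their only site on Gag.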